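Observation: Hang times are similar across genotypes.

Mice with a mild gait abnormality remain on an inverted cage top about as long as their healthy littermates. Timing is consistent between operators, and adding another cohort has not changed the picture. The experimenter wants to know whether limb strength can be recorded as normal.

Possible cause: The bars let weak mice compensate through immobility, hind paw hooking and tail wrapping. More animals will not expose a deficit hidden this way.

Action: Score all three behaviors from video. Retest on one horizontal 3 mm rod over padding, three times for up to 60 seconds. Note latency and whether each mouse pulls its hind paws up and moves along or just dangles. Accept reaching a support post as success, and verify that most controls learn the task. If retesting is impossible, record strength as unresolved.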